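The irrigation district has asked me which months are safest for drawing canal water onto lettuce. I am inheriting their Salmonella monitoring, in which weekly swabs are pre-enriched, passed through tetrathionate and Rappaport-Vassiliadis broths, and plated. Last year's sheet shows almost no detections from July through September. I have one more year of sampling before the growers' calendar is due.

I can't call that summer gap safe yet. Both broths can miss waterborne Salmonella for months while it remains culturable in the pre-enrichment.

I'll therefore streak each pre-enrichment straight onto XLT-4 on transfer day, incubate at 37°C, read at 24 and 48 hours, and confirm suspects. A swab becomes "not detected" only if that plate and both broths fail.

The evidence is narrow, so I'll draw next year's calendar with and without the direct-only positives. If they fill the gap, it reflected our culturing. Last year compares only with the broth-only version.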